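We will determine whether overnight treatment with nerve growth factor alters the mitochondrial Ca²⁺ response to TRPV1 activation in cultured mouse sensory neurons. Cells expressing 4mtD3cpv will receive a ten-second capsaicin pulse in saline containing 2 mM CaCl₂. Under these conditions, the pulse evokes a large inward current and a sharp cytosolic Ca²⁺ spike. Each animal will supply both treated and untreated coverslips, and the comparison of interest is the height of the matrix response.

We will use the standard ratiometric analysis. A more sensitive reporter such as mito-R-GECO1 is needed when intracellular TRPV1 lets Ca²⁺ seep from the ER so slowly that the matrix hardly leaves its resting level. Here, the inward current and sharp spike in Ca²⁺-containing saline indicate substantial entry across the plasma membrane. Mitochondria will face a large load, and 4mtD3cpv remains appropriate.

An analyst blind to treatment will outline mitochondrial regions in each soma. After background correction, the acceptor-to-donor ratio will be computed for every frame. The endpoint will be the peak increase after capsaicin divided by the mean ratio during the preceding minute. Because only some sensory neurons express TRPV1, the proportion responding will be reported separately from amplitude, using a threshold fixed in advance from vehicle pulses.

Each recording will end with ionomycin in high Ca²⁺ to establish the sensor's ceiling, and any peaks reaching it will be flagged as lower bounds. Values will be averaged by animal and condition. We will report the paired treatment difference with its 95% confidence interval.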